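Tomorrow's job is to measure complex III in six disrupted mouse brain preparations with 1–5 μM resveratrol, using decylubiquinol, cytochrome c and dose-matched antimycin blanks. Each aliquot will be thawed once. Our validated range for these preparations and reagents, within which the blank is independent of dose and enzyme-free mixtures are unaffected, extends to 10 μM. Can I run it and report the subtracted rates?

Uneven freeze-thaw damage would be most people's concern, but all the aliquots get a single thaw.

I do notice a redox-active compound in an assay that relies on a blank. Such compounds can probably open a second route for electrons, which carries more when the enzyme is blocked. With higher doses of resveratrol, the antimycin rate can climb under a steady total, and the difference mimics inhibition.

That requires the compound to change the background, however. My top dose is half the limit of a range where the blank stays flat and nothing changes without enzyme, which is exactly when ordinary subtraction is adequate.

The plan is ready. I'll take initial rates, subtract each matched blank, and report activity against the same preparation's vehicle.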